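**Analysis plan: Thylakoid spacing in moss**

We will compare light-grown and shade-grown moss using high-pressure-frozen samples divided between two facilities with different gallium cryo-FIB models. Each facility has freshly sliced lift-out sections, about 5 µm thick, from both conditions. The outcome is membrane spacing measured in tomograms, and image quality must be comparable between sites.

Measurements will come from sections whose tops were capped before polishing. Both sites will deposit organometallic platinum on the tops for about 20 seconds, polish the leading faces through it at 1 nA, and coat those faces for about 60 seconds before thinning. Low-current polishing is no substitute, because uncapped sections still tend to acquire grooved faces, patchy coatings, and thickness streaks that obscure membranes. Since reports from other laboratories are inconsistent, each site will first verify continuous platinum and minimal streaking on a practice section by cryo-TEM.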